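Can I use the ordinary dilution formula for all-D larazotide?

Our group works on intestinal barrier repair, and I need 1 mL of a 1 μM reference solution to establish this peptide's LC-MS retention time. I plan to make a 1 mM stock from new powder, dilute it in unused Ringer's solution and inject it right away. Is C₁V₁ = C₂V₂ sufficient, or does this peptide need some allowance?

The ordinary formula is sufficient.

Concentration does become a moving target when all-D larazotide sits on ischemia-injured pig jejunum ex vivo. There it loses terminal glycines and lasts only about twice as long as the L version, with a different fragment predominating. Outcomes aren't uniform across labs, so people doing those incubations should measure the parent and products trimmed from each end in their own setup.

You are using unused buffer and injecting at once. The peptide never touches tissue or its enzymes, so that loss has no bearing on your reference. Prepare it in the normal way.

1. Let the closed container reach room temperature, so that moisture doesn't condense on the powder.
2. Read the molecular weight and net peptide content from the certificate. Counterions and water contribute to the powder's mass.
3. Weigh an amount that your balance handles accurately. Multiply by the peptide fraction and divide by the free peptide's molecular weight to obtain moles.
4. Add 1 mL of the supplier's recommended solvent per micromole, and mix until dissolved. This gives the 1 mM stock.
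5. Mix 10 μL of stock with 990 μL of Ringer's solution in a clean, low-binding tube to give 10 μM.
6. Mix 100 μL of that solution with 900 μL of Ringer's solution to give 1 μM. Two dilutions spare you from pipetting a single microliter.
7. Inject a Ringer's blank and then the reference, using the gradient intended for your samples and sending the salt front to waste.
8. Confirm that the peak has the expected mass-to-charge ratio and is absent from the blank, then repeat the injection to confirm its position.

Label the solution 1 μM, record the retention time and carry on with no extra allowance.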